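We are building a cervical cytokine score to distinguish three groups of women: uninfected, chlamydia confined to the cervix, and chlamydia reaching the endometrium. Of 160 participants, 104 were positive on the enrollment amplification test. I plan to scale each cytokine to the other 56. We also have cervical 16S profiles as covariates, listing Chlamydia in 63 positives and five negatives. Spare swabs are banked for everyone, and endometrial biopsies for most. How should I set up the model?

Settle your reference group first. Those five negatives with reads may well be infected, which could distort the baseline for every cytokine. Even a very sensitive assay misses organisms that its swab fails to collect.

For prevalence p, clinical sensitivity Se and specificity Sp, the infected proportion of negatives is p(1−Se)/[p(1−Se)+(1−p)Sp]. Taking 0.65, 0.95 and 1 gives about five of your 56.

Freshly extract their banked swabs and biopsies for replicate C. trachomatis qPCR. I expect most to confirm, but evidence is sparse, so check that blanks stay clean and that women negative by both methods rarely amplify.

Count confirmed women as infected, and assign endometrial status separately from the biopsies, since some may belong in your third group. Women with unresolved endometrial status stay in the infected-versus-uninfected contrast but leave the analysis of spread. Enrollment positives without reads remain infected.

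Then scale to the corrected controls and fit a penalized multinomial model, doing both within cross-validation. Refit with the enrollment labels to show how much the correction matters.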